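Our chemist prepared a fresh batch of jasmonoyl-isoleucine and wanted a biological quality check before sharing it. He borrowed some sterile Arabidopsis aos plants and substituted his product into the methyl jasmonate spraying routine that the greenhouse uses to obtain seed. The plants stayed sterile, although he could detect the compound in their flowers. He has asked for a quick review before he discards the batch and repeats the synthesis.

Calling this batch defective could waste perfectly good hormone. Authentic jasmonoyl-isoleucine also essentially fails to restore fertility when sprayed, probably because it reaches enclosed anthers far less readily than methyl jasmonate does. Detecting it in whole flowers does not show that it arrived where needed.

He should compare his batch with a trusted standard and vehicle in a responsive assay, such as seedling root growth inhibition, using matched doses and identical handling. A failure counts against the batch only when the standard works by the same route.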